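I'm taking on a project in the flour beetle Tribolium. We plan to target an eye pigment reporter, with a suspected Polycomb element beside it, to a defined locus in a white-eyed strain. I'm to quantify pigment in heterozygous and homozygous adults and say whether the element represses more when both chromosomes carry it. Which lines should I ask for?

I need to know what a second copy does when there's no element present. My instinct says it doubles the pigment, but that fails in adult Drosophila eyes, where a split mini-white at several intergenic sites gives anything from severalfold to around tenfold more. That doesn't tell me what a beetle reporter will do, so I should measure it. If ours rose sixfold alone and threefold with the element, I'd see dark homozygotes and dismiss the element, although they had only half the predicted pigment.

I'll collect replicate, background-subtracted readings from both genotypes, with and without the element, in beetles of the same age and sex. The score will be the element's heterozygote/homozygote ratio divided by the empty reporter's, reported with the four values behind it. My imagined case gives 2, while about 1 would mean little or no extra repression. A high score would show a greater fold reduction in homozygotes without proving that pairing causes it.

I'm requesting two lines at the identical locus, one with the element and one without.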